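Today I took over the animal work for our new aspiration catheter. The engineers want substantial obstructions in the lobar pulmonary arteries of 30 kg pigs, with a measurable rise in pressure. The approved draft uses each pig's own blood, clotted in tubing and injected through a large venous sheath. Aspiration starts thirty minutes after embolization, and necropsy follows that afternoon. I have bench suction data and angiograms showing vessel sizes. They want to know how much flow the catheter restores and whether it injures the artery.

My first question is whether the obstruction will still be there when we need it. Pigs dissolve autologous clot, which makes it a poor way to sustain severe pulmonary hypertension over weeks. For that purpose I would use 15 cm silk strands in staged sessions to build persistent proximal plugs. Here aspiration begins after thirty minutes, so a bulky clot will have had little time to dissolve. Fresh clot is also the material this device is meant to remove. I will keep the draft and work through it as follows.

1. I will draw blood and let it clot in tubing matched to the target arteries. Clotting time and temperature will be the same for every pig, because clot consistency affects aspiration.
2. With anesthesia and ventilation stable, I will record pulmonary pressure, systemic pressure, cardiac output and blood gases, then take a baseline angiogram.
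3. I will weigh the clot segments and introduce them gradually until imaging shows lobar obstruction and pressure has risen. I will stop early if systemic pressure or output falls, since a sudden load can overwhelm the right ventricle.
4. At thirty minutes I will repeat the measurements and angiogram. These will be the pretreatment reference, so that any early settling is not credited to the catheter.
5. The operator will aspirate under the protocol's anticoagulation regimen while I log passes, time, retrieved clot and blood loss.
6. I will repeat the hemodynamics and imaging with the same ventilator settings and projections. Someone unaware of the image order will grade perfusion.
7. After euthanasia under anesthesia, I will open the arteries, map residual clot, and submit treated and untreated segments for histology.

The report will describe flow restoration and immediate vessel injury in acute embolism. I can book the laboratory with the existing clot preparation.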